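You treat cells with a receptor inhibitor, LDN-193189, add the growth factor TGF-β, and still see the signal you meant to block. You might decide that the receptor is irrelevant. You'd be wrong: the block is only partial, possibly because the inhibited receptor still hands its substrate to an active neighbour.

Now take volunteers reaching with a rotated cursor. To isolate unconscious adaptation, we ask them occasionally to stop aiming. They probably don't stop entirely, so deliberate strategy passes for unconscious learning. There's no common mechanism here, but there is a common assumption, that suppressing something makes it zero.

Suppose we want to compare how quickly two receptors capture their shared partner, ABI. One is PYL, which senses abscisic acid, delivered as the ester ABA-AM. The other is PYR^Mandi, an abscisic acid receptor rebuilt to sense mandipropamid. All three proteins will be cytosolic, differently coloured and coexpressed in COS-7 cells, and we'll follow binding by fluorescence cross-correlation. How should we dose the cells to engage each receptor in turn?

Ask what we're assuming to be zero. It's the old response of a rebuilt protein, and a weakened response can come back into view when you push hard. PYR^Mandi is our imperfectly obedient volunteer. Saturate with ABA-AM, and it takes some ABI, so our "PYL only" condition contains two reactions.

No analogy gives you the numbers, so here they are. At 5 µM, ABA-AM causes weak PYR^Mandi binding despite competing PYL, probably because the altered pocket still accepts the hormone. Mandipropamid at that dose does nothing detectable to PYL. Test both ligands on both receptors at the high dose, then bring ABA-AM down. Try 200 nM, where off-target binding is under 10% and PYL still recruits within ten minutes. Measure intended binding for each drug too, since equal doses don't give equal efficiencies.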